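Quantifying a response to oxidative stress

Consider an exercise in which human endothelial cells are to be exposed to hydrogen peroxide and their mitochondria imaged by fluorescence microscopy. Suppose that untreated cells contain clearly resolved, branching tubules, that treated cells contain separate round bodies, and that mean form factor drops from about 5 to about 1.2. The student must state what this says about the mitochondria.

Form factor, perimeter²/(4π × area), is ambiguous when it rises from a baseline of round dots, because budding, unresolved clustering and elongation all lift it above 1. In this exercise, however, the starting point is a resolved network. The score falls as visible tubules are replaced by round pieces, so the conventional interpretation applies. The student should plot the scores, show a typical cell from each condition and conclude that peroxide caused mitochondrial fragmentation.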